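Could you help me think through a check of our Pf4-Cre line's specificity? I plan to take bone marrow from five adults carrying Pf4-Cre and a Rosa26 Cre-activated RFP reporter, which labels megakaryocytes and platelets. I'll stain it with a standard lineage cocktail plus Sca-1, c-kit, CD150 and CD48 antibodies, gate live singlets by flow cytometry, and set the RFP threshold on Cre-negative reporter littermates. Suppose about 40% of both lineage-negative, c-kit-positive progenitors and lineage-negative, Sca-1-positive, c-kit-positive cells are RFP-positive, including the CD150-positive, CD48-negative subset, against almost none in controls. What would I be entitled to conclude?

Your signal starts when Cre removes the reporter's stop cassette. From then on, Rosa26 drives RFP in that cell and all its descendants, whether or not Pf4 stays active. Even brief expression in a stem cell can therefore leave substantial labelling in an adult. Cre-independent leak could also produce RFP, but your nearly negative littermates dispose of that.

The protein can then travel. Megakaryocytes package it into platelets and shed fragments during marrow preparation, and these can stick to unrecombined cells. A standard lineage cocktail won't exclude them, singlet gating can miss something so small, and your controls have no red platelets to reveal the problem. However, to explain your result, fragments would have to remain on about two in five washed cells, to a similar extent across all three gates. Some adhesion is likely, but that much is a stretch in a clean preparation. Intact megakaryocytes are far too rare, and mostly too large, to supply 40% of the progenitor gate. Similar fractions in stem cells and their progeny are just what an inherited mark predicts.

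At the cytometer, recombined cells should form a fairly distinct RFP population, whereas attached fragments should give variable fluorescence that tracks a platelet marker such as CD42b. PCR for the excised allele in sorted cells would confirm the distinction, since platelets carry RFP but leave the nuclear DNA behind.

You would be entitled to conclude that your line very likely recombines well beyond megakaryocytes, including in a substantial fraction of phenotypic stem cells. Expect labelled myeloid and lymphoid descendants too, and don't assume that a conditional phenotype is platelet-specific. The result doesn't establish current Pf4 expression or 40% deletion at another floxed locus, and showing that the labelled cells are functional stem cells would take transplantation.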